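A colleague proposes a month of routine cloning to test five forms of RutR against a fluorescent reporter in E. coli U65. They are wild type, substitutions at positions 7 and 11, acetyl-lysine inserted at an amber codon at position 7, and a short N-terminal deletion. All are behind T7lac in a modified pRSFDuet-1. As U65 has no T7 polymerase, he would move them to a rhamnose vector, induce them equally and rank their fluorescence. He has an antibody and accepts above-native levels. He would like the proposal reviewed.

All four changes lie at the N terminus, where this system is sensitive. With this plasmid in U65, substitutions at positions 7 and 11 lower RutR abundance, while amber codons there or a short N-terminal deletion leave none detectable. His ranking could therefore reflect protein supply. The plasmid itself is not silent, however. It makes wild-type RutR in U65 at above-native levels that depend on IPTG dose, so he should do the following before cloning.

1. Grow the wild-type construct at 0, 3, 10, 100 and 1000 µM IPTG, and harvest at OD600 0.6.
2. Immunoblot beside empty vector and a strain expressing chromosomal rutR, using one antibody and normalizing to total protein.
3. Keep the plasmid if a dose gives a suitable level. Change vector if the protein is absent, too scarce or excessive even without IPTG.
4. Blot all four variants in the same way.
5. Hold each weak but detectable variant at 1 mM IPTG. Grow wild type at 0, 3, 5, 10 and 15 µM, and choose the dose that matches it on the blot.
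6. Measure fluorescence for matched pairs only, with an empty-vector culture at each dose to catch effects of IPTG itself.
7. For undetectable variants, try BL21 (DE3), which has T7 polymerase and does make these forms of RutR. Any activity comparison there needs the reporter and a matched wild type in that host too.

He might ask, "Is adjusting the IPTG sure to give me a fair comparison?"

No. It matches wild type to the position 52 acetyl-lysine variant, but his substitutions might fall below even uninduced wild type. Nor is it known to beat subcloning. He should run the blots now, assay the pairs that match, and try another vector or host for the rest.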